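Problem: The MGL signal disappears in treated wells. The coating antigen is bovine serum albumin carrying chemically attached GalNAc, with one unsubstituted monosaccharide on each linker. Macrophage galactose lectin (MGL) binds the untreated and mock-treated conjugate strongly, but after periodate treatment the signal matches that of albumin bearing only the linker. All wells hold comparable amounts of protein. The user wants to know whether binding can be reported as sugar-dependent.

Answer: Yes, it can. Periodate becomes misleading with complex glycans, where damaging outer sugars may uncover resistant inner ones and increase a lectin's binding. This conjugate has just one sugar per linker. Each GalNAc has a vicinal diol that periodate can cleave, and there is no inner residue to uncover. The mock treatment accounts for handling, and comparable coating rules out missing antigen. Use the oxidized conjugate as your negative control in the usual way, and report that MGL binding requires the intact sugar.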